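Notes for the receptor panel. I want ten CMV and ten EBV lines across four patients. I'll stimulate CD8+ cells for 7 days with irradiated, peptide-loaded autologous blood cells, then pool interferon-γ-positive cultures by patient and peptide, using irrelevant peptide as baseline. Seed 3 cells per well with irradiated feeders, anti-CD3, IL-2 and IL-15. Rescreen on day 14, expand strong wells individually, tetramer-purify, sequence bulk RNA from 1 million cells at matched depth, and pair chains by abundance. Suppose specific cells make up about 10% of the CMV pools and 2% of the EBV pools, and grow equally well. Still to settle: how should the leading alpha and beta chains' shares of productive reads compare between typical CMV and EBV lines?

The shares depend on how many specific clones each line contains after tetramer purification. The main concern is that the richer CMV pools might seed several per well, diluting the leading chains. At three cells per well, the mean number of specific founders is 0.3 for CMV and 0.06 for EBV. With Poisson seeding, about 26% and 6% of wells receive any, and of those, roughly 86% and 97% receive exactly one. Picking strong wells could favour double founders somewhat, but incomplete cloning efficiency works the other way, and sorting removes the nonspecific passengers. Specific cells would need to approach 40% of the pool before multiple founders became typical.

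Some clones also express two productive alpha chains, which splits their alpha reads, but there is no reason for that to differ by virus.

Expect similar, high shares in typical CMV and EBV lines: roughly 90% or more of productive beta reads for the leading beta, and likewise for alpha except in dual-alpha clones. Pairing by abundance should usually work, with an occasional mixed line, more often CMV, needing subcloning or single-cell sequencing. The main difference is yield, so plate four to five times as many EBV wells.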